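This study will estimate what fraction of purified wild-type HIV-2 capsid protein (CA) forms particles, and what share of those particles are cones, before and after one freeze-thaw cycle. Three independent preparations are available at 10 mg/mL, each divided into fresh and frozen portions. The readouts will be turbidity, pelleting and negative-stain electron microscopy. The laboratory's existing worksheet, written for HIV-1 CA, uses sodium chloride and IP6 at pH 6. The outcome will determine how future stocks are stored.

**Assembly conditions.** All storage comparisons will use 1 M potassium glutamate at pH 7.0. HIV-2 CA typically assembles within minutes with this anion, yet remains unassembled in NaCl up to 3 M, even with IP6. The worksheet could therefore make both portions look inactive. Its pH is also unsuitable, since acid steers HIV-2 CA toward small spheres and would leave few cones to count.

**Preliminary check.** The anion effect is unexplained, its evidence is narrow, and laboratories have not obtained uniform results. We will first test fresh protein in glutamate and in NaCl under otherwise identical conditions, and examine both by microscopy.

**Procedure.**
1. Each tube will receive 1 µL of water and three pH 7.0 stocks: 40 µL of 2.5 M potassium glutamate, 5 µL of 1 M potassium HEPES and 2 µL of 50 mM IP6.
2. We will start the reaction with 52 µL of CA, giving 200 µM, and immediately begin reading absorbance at 350 nm against a mixture lacking protein.
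3. Incubation will last one hour at 37 °C, extended equally for both portions if either is sluggish. If rates are too fast to distinguish, a separate pair will use 0.7 M glutamate.
4. Before centrifugation, 3.5 µL will be adsorbed to a grid for 90 seconds, then washed and stained with 2% uranyl acetate.
5. After a total sample is reserved, the remainder will be spun at 16,000 × g for ten minutes at room temperature. Pellets will be washed in complete glutamate assembly buffer, and equivalent amounts of total, supernatant and pellet will be run on a gel.

**Interpretation.** Yield will be pellet band intensity divided by total band intensity, accepted only where micrographs show ordered particles, because aggregates also sediment. Cone share will come from at least 50 particles per sample across several grid positions. Since deposition is patchy, small differences will not change storage practice.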